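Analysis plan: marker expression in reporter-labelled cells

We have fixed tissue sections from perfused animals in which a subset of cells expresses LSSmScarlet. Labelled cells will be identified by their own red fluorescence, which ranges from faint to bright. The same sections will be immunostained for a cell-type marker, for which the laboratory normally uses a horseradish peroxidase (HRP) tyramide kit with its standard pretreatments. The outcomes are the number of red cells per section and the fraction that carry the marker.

We will omit the hydrogen peroxide block that normally begins HRP staining. Even 0.3% for 15 minutes at room temperature can abolish LSSmScarlet fluorescence, so diluting from 3% is no safeguard. Complete loss would leave nothing to count, and partial loss would restrict both outcomes to strong expressers.

1. Our default will be detection without peroxide. Sections will receive three 5-minute PBS washes, one hour in 5% normal serum with 0.3% Triton X-100, and the primary antibody. After washing, we will apply a secondary conjugated to a far-red fluorophore.
2. If the marker requires amplification, we will pilot tyramide without the peroxide block. A section developed with tyramide but no HRP conjugate will show whether endogenous peroxidase interferes. Good perfusion should have removed much of the activity due to blood.
3. That pilot will also test the amplification buffer, which typically contains 0.0015–0.003% peroxide. Reporter survival at this dose is not established, so development will be brief.
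4. If background makes a block necessary, we will not use native fluorescence recorded after it. We will detect LSSmScarlet with a validated antibody from a different host species than the marker primary, or image it beforehand and register the two sets of images.
5. Before staining the series, we will image the same cells before and after the entire chosen protocol at identical settings, alongside a buffer-only section. Retention will be calculated as (cell intensity after − background after) / (cell intensity before − background before). We will proceed if retention is close to that of the buffer-only section and the number of detectable cells, particularly faint ones, is preserved.

The evidence for this sensitivity is limited and gives neither a safe dose nor the exact loss in fixed tissue. Our own pilot will therefore decide whether a protocol is acceptable.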